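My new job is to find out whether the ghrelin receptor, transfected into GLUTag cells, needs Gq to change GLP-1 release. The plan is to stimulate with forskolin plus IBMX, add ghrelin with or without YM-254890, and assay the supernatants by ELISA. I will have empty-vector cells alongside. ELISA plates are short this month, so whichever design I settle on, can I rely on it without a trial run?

Each ELISA value will reflect the background stimulus, the receptor, and whatever the inhibitor does to either. In GLUTag cells, YM-254890 lowers forskolin/IBMX-driven release with no added receptor, even at 100 nM. I could mistake that drop for Gq dependence.

I'll stimulate with 300 nM phorbol 12-myristate 13-acetate (PMA) instead. I can count on roughly fourfold stimulation that YM doesn't detectably reduce, just as I can count on the forskolin problem.

What I can't take on trust is that ghrelin's effect will show. PMA can weaken receptor effects, and because it activates protein kinase C downstream of Gq, it might bypass the step I'm testing. Its ability to reveal a Gq-dependent effect isn't established.

So I need basal, PMA and PMA-plus-ghrelin wells, with and without YM, in both transfections. I'll express ghrelin wells as a percentage of their matching PMA-only wells and inspect raw values. A shrinking effect supports Gq involvement. A clear, unchanged one doesn't need Gq, though an extra contribution might be hidden. The first plate goes to that pilot.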